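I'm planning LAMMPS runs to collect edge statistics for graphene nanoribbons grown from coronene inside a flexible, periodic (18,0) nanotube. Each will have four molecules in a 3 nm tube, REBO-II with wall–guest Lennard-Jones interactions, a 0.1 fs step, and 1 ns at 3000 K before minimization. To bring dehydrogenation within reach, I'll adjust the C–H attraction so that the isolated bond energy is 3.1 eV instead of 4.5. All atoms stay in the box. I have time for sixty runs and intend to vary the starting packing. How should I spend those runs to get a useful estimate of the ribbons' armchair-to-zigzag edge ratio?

The natural expectation is that the coronenes lose some hydrogen and fuse into ribbons, so sixty packings give sixty samples of edge structure. But could I end up with no ribbons at all? Bonding to the wall is excluded if wall and guest interact only through Lennard-Jones terms, and 0.1 fs is short enough for hot hydrogen. Too little reaction is possible, though a 3.1 eV bond should break many times over among 48 hydrogens in a nanosecond at 3000 K.

That makes me look at what else the adjustment changes. The H–H bond is still worth about 4.5 eV, so converting two C–H bonds into H₂ now costs roughly 1.7 eV instead of 4.5, and becomes strongly favorable once a new C–C bond forms. I have therefore shifted the equilibrium as well as the rate. Keeping every atom in the box allows some rehydrogenation, but much of the hydrogen should end up as H₂.

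Hydrogen termination is what keeps a narrow ribbon flat and its edges hexagonal. Bare edges at this temperature can open into chains, form pentagons and curl, and a tube 1.4 nm wide has room for a cage about 0.7 nm across. With only 96 carbons, I think disordered or curled fragments are more likely than ribbons. Minimization won't repair them, and changing the packing won't remove the bias.

I would therefore spend twelve runs on a pilot, using the same four packings at 3.1, 3.8 and 4.5 eV, and score retained C–H bonds, ring sizes and curvature before minimization. The other 48 should go to varied packings only at a setting that yields fused, mostly hexagonal, hydrogen-terminated strips, with uncertainty bootstrapped by run and the unclassifiable edge fraction reported. If no setting does, which is quite plausible, this protocol cannot supply a meaningful ratio, and I would use the remainder on unmodified REBO-II with gradual hydrogen removal at a lower temperature.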